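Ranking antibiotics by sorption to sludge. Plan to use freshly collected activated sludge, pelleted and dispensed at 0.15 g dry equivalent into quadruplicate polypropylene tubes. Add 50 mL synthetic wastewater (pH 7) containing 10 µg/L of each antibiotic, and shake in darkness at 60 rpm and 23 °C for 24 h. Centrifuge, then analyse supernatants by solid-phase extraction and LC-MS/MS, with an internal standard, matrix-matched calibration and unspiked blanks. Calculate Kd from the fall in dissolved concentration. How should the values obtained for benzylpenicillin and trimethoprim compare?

On sorption alone, trimethoprim should come out higher. With a pKa near 7.1, about half of it is cationic at pH 7 and attracted to negatively charged flocs. Benzylpenicillin is a hydrophilic anion at that pH and should bind weakly.

Your calculation, though, treats everything missing from the water as sorbed, and your sludge is alive. It gets 24 hours at 23 °C in a nutrient medium, and activated sludge contains abundant β-lactamase-producing bacteria. Opening benzylpenicillin's ring removes it from the parent LC-MS/MS signal, whereas trimethoprim is comparatively persistent over a day. The loss therefore won't cancel between the drugs. An internal standard added at extraction and matrix-matched calibration correct for recovery and ionisation, but cannot see destruction during incubation. Even a sludge-free control would miss it, since spontaneous hydrolysis at pH 7 is much slower.

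The effect is easily large enough to matter. At 3 g/L solids, your Kd is about 333 L/kg multiplied by the ratio of drug lost to drug remaining. A rough trimethoprim Kd of 100–300 L/kg corresponds to a fall of about 25–50%, so benzylpenicillin needs to lose only about half to overtake it. A 90% loss would read as 3,000 L/kg with no sorption at all, and near-complete loss is plausible here.

I therefore expect benzylpenicillin to give the higher apparent Kd, or to be undetectable so that none can be calculated, reversing the true sorption ranking. Measure parent drug in both the extracted pellet and the supernatant, correct for trapped liquid, and calculate Kd from those measurements with a mass balance. Use a short, chilled time course or inactivated sludge with verified drug stability, and monitor benzylpenicilloic acid. Azide alone is insufficient, because it won't stop β-lactamase that is already present.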